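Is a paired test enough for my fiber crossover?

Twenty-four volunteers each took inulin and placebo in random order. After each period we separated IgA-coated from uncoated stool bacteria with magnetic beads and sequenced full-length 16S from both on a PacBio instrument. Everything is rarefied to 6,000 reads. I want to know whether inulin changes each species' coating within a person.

Pairing misses something that changes between visits: how deeply one fraction was sequenced relative to the other. This can affect the IgA Index despite rarefaction. Return to your raw totals and compute rel_depth = log2(coated reads / uncoated reads) for every stool. Fit index ~ treatment + rel_depth + period + batch + (1 | volunteer), test the depth term, and report the inulin estimate with and without it. The bias has no established direction, so plot hits against rel_depth within treatments. If imbalance almost completely separates the treatments, the comparison is confounded.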